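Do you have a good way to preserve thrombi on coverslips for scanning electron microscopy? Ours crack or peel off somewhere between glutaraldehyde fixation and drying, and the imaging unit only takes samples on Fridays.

The likeliest culprit is shrinkage during drying, so I would add an osmium step, dehydrate gradually and critical point dry, never letting the surface meet air along the way.

- Rinse gently with buffer in the chamber, then fix in 2.5% glutaraldehyde in 0.1 M cacodylate, pH 7.4, for one to two hours. If possible, start fixation before dismantling, since lifting the chamber can loosen thrombi.
- Wash three times, postfix in 1% osmium tetroxide for 30 to 60 minutes to stiffen the sample, and rinse in water. Handle these reagents in a fume hood.
- Take the coverslips through 30, 50, 70, 90 and 95% ethanol, then three changes of dry 100%, for ten minutes each. Pipette against the well wall and always leave a covering film.
- Critical point dry with slow venting. Without a dryer, use 1:1 ethanol and hexamethyldisilazane (HMDS), then two changes of pure HMDS, for ten minutes each, and let it evaporate overnight in the hood.
- Mount on carbon tabs, bridge the glass to the stub with silver paint, and sputter with 5 to 10 nm of gold/palladium.

To locate the damage, photograph one coverslip under a light microscope after fixation, at 100% ethanol and after drying. Cracks appearing only at the end implicate drying or residual water, so use fresh absolute ethanol and more exchanges. Sheets lifting while still wet indicate poor adhesion, which usually improves if you acid-clean the glass and treat it with aminosilane or poly-L-lysine before coating. Check that this leaves thrombus formation unchanged. If only the thickest thrombi split, shorten the perfusion. Should peeling persist, try Thermanox plastic coverslips, although their autofluorescence hampers live imaging.

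For the Friday slot, hold fixed samples in buffer at 4°C, where they keep for a week or so. Dry the batch on Wednesday or Thursday and store it in a desiccator. Scratch an asymmetric mark on each coverslip beforehand to record the sample side and flow direction.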